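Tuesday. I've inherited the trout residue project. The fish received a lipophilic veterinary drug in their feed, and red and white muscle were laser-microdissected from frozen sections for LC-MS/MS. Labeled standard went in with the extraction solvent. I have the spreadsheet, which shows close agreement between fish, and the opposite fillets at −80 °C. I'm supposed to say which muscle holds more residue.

A quick ratio of the two columns could name the wrong muscle. It would mix the true difference with whatever each tissue lost on the slide or failed to release. Red muscle is fattier, so I shouldn't assume the two behave alike. The labeled standard arrived too late to tell me, and agreement between fish only shows precision.

I need those fillets. I'll separate red from white muscle by hand, homogenize each, and pair the results with the sections fish by fish. The geometric mean of section concentration over homogenate concentration gives me f(red) and f(white). My corrected red-to-white ratio is then the raw ratio × f(white) / f(red). Resampling whole fish will carry both factors' uncertainty into the interval.

I can't guess the size of this effect, since the evidence is thin and concerns other tissues. If my factors match, the raw ratio stands, although both concentrations could still be low. I'll also test bench stability in each muscle. If the fillets prove unusable, I'll report residue in both and leave the order open.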